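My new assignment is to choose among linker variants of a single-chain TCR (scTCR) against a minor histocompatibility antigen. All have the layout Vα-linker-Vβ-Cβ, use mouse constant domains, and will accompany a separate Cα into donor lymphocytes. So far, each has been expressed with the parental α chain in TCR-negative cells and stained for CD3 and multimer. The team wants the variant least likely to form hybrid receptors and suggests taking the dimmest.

Above all, I must put the competitors back. Donor lymphocytes will have β to soak up α, and Cα to occupy the scTCR. Without them, practically any α gives rescue, potentially several times what competition would leave. Our dimmest variant might simply express badly.

I also need an interpretable multimer stain, since an intact scTCR can bind after merely borrowing Cα. I will disable each variant by a CDR3α point mutation, confirming that with Cα it still surfaces but no longer binds. If parental α brings binding back, it must have contributed its Vα.

For active and disabled versions, my plate will hold scTCR only, scTCR/Cα, scTCR/α, scTCR/α/β, scTCR/α/Cα and scTCR/α/Cα/β. Alongside parental α I want several unrelated human chains, as some compete harder. Murinized ones would overstate pairing. My full-length β will come from another receptor and Vβ family, keeping both stains unambiguous.

I will follow multimer and our own Vβ, remembering that Vβ says nothing about mispairing in wells given Cα. CD3 fails wherever normal αβ can assemble. From Vβ fluorescence, my score is (scTCR/α/β − scTCR only)/(scTCR/Cα − scTCR only). It is unvalidated and has no cutoff, so variants within replicate noise are tied. The winner should score low, regain little binding when disabled, and bind strongly when active in the α/Cα wells.

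Next come primary T cells, which may expose replacement the line missed. I will compare the disabled variant plus parental α with the same variant plus Cα, then test responses to graded peptide and endogenously processed antigen. A saturating dose alone would make a small problem look large.

If my favorite still mispairs, I will try tethering Vα to the linker's C-terminal end with a disulfide, expecting Cα borrowing to continue. My report must say that the method has little evidence behind it and does not address clinical safety or CD3ζ fusions.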